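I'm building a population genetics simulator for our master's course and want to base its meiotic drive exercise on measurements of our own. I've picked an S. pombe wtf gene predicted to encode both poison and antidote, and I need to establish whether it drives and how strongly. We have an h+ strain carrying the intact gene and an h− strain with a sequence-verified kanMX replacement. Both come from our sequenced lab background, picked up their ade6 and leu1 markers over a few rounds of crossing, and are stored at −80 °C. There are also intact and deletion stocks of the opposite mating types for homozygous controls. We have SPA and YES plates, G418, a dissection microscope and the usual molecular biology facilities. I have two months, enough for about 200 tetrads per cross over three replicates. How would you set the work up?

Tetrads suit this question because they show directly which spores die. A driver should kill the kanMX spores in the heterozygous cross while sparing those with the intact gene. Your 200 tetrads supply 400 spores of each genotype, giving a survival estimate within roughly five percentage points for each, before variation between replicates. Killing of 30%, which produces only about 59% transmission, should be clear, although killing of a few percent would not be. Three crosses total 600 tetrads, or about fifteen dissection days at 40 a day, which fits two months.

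That precision helps only if nothing else protects the deletion spores. What could have changed since the background was sequenced? Both parents have been through several meioses, and wtf genes exchange sequence. A relative whose antidote came to match your poison would rescue spores, lowering apparent killing without disturbing either homozygous control. Theory cannot say whether this is a realistic hazard. The warning comes from limited experimental evidence that ordinary strain building has produced such a suppressor, apparently by gene conversion, although nobody knows how often.

I would first sequence the target and its nearest paralogs in the two parents you will mate, giving priority to those encoding only an antidote. Use unique flanking primers and full-length Sanger coverage, because short reads can map to the wrong copy. Replace any stock whose paralog has acquired driver sequence. Then dissect the heterozygous and both homozygous crosses in three replicates, and estimate killing, k, as one minus the ratio of deletion to intact survivors. The simulator's transmission is 1/(2 − k).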